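A hasty reader, seeing that infected mice fare little better on a drug than on its solvent, would call the drug weak. But a solvent of DMSO and polyethylene glycol can itself lessen bacterial growth and inflammation. Any comparator that delivers part of the effect leaves less for the treatment to show.

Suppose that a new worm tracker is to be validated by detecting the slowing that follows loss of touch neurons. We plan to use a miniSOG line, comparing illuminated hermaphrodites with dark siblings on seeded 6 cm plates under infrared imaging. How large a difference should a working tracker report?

The expected gap depends on a reference that has received half the intervention. The transgene corresponds to the solvent, and illumination to the drug. If the transgene alone reduces speed, the gap will be small or absent, and a sound instrument might be rejected.

No figure can be promised, because miniSOG in touch neurons can slow crawling even without activation. Evidence from different labs is mixed, and the reason is unknown. Measure dark carriers against transgene-free worms of the same background, using hermaphrodites left undisturbed on food for 30 minutes. Include a mec-4 mutant, which should be slow under these conditions. If the tracker distinguishes both the mutant and the dark carriers from noncarriers, replace the line and keep the tracker.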